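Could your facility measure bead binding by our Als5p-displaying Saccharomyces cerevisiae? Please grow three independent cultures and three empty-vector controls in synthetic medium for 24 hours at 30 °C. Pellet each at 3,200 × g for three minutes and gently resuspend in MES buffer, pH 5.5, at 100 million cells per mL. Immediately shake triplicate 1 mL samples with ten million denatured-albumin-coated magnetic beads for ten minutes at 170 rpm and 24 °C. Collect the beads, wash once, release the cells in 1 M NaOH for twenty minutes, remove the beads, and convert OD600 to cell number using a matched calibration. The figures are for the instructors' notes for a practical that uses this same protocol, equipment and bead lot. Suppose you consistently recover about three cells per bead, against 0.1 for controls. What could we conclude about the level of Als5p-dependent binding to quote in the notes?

Each tube contains ten cells for every bead, so three cells per bead means that about 30% of the input was recovered, against 1% for controls. The supply of cells was therefore not exhausted. Empty-vector yeast undergo the same collection and single wash, so ordinary stickiness and liquid carried over with the beads cannot explain the gap. Agreement across three independent cultures also makes one unusual culture an unlikely cause.

Could the optical reading exaggerate the difference? Als5p makes cells aggregate, and clumps scatter light differently from single cells. However, the reading follows twenty minutes in strong alkali, which disrupts these protein-mediated contacts. The beads are removed, and the matched calibration covers the treatment's effect on the cells. Any remaining error should be far short of thirtyfold. Some recovered cells may have been held by other cells rather than by albumin, but that retention still depends on Als5p and is part of what this assay measures.

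Handling could have a larger effect. Als5p adhesion can be strengthened by mechanical force, so pelleting, resuspending and immediately shaking the cells might raise binding above that of undisturbed yeast. The controls would not reveal this, since they have no Als5p to activate. That would matter if the figure were meant to describe resting cells or predict binding in another assay. Here it tells instructors what to expect from the same protocol, equipment and bead lot. Whatever the spin and shaking contribute, they should also contribute in class, and adding a rest period or gentler spin could make the figure less representative.

The measurement can go ahead as written. Given the supposed results, the notes can state that this protocol retains about three cells per bead, against 0.1 for empty-vector controls, so nearly all the recovery, roughly 2.9 cells per bead, is Als5p-dependent. Confidence in that large difference is high, although three cultures support only an approximate expected value, and individual students' results will scatter around it.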